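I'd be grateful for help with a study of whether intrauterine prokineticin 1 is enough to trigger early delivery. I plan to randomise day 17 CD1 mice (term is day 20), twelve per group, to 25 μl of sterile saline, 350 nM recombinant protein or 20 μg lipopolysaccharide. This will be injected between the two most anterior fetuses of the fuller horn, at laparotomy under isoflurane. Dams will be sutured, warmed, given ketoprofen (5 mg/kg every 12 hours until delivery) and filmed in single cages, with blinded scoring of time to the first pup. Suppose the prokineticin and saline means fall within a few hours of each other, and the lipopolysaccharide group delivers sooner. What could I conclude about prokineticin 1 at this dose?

The obvious reading is that this dose of prokineticin 1 is insufficient to trigger early delivery, with lipopolysaccharide showing that the model can respond. Anaesthesia, laparotomy and injection might shift delivery, but the saline group shares them, and the earlier lipopolysaccharide births show that there was room to detect an advance.

The ketoprofen could undo that reading. It inhibits cyclooxygenases, and mouse labour depends on prostaglandin F2α causing luteolysis and progesterone withdrawal. Prokineticin 1 would plausibly act by inducing COX-2 and prostaglandins, so dosing until delivery could suppress the very effect you are testing. Giving it to every group does not fix this, because it can remove the difference between them. A strong inflammatory stimulus such as 20 μg of lipopolysaccharide may break through inhibition that stops a milder one.

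You could conclude only that prokineticin 1 did not appreciably advance delivery during ketoprofen treatment. Whether it is sufficient otherwise would remain open. Agree a non-NSAID regimen with your vet, such as buprenorphine with local bupivacaine, and use it in all three groups.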